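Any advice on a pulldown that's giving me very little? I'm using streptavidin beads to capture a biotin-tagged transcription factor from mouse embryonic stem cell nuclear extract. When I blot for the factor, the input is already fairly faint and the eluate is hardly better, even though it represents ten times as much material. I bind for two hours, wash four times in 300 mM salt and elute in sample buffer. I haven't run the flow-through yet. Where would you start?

Start with the flow-through, because you're recovering roughly 10% and need to know where the rest goes. Run equal proportions of input, flow-through and first wash beside the eluate, and probe for both the factor and biotin, blocking with BSA because milk contains biotin.

- If the factor is in the flow-through with little biotin signal, incomplete biotinylation is the cause, and that is my first bet. Check BirA expression and maintain its selection. Confirm by adding streptavidin to a boiled, cooled sample and looking for a gel shift. Untagged endogenous factor will also stay unbound.
- If it is biotinylated but unbound, suspect free biotin, too few beads or a buried tag. Dialyze the extract and try 30 to 50 µl of bead slurry per milligram overnight at 4°C. Capture only after denaturation points to a buried tag.
- If it has left the flow-through but isn't in the eluate, it is probably still on the beads. Elute at 95°C for 10 minutes in sample buffer with 2% SDS and 2 to 3 mM biotin.

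Keep your washes, since 300 mM salt won't disrupt biotin binding to streptavidin.

The faint input also makes it worth blotting the nuclear pellet. If the factor is there, extract with Benzonase and then 420 mM salt, diluting before binding. Otherwise, scale up to several milligrams of extract.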